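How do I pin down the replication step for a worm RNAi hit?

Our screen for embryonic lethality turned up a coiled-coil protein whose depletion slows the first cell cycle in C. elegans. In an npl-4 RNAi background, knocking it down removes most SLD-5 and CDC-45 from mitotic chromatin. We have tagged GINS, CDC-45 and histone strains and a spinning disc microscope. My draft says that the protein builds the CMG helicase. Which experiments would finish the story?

Best answer: Your protein could equally well activate CMG. Depleting SLD-2 also leaves little mitotic CMG, even though GINS is recruited in S phase. Inactive helicases may be less stable, although that is unproven.

The decisive observation comes just after meiosis II. Replication starts on condensed chromosomes, and unwinding opens them. Either defect prolongs condensation, letting you see whether GINS has arrived.

1. Deplete your protein without npl-4 RNAi in embryos with tagged GINS and histone. Include untreated embryos, cdc-45 or dnsn-1 RNAi for failed assembly, and an mcm-10 deletion for delayed activation.
2. Record the female pronucleus, beside the polar body, from the end of meiosis II through decondensation. By pronuclear migration you have missed it.
3. Time decondensation and divide chromosomal GINS intensity by nucleoplasmic intensity. Take your cutoffs from the controls.
4. A delay without chromosomal GINS indicates failed assembly, provided licensing and nuclear GINS are normal. A delay with persistent GINS suggests failed activation, so confirm that CDC-45 is there too.

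If nothing changes, consider weak depletion or redundancy. For the former, tag the endogenous gene with GFP, use GFP RNAi, verify signal loss and switch to mCherry reporters, remembering that mCherry may partly impair CDC-45. For the latter, repeat in mcm-10 deletion worms, looking for a longer delay while CMG still accumulates. Follow the AB division too, since segregation may fail only there.

Back up an activation call with several checks. A short EdU pulse should show less early synthesis, although assembly defects do that too. A strong block should prevent TIM-1 accumulation and leave few RPA foci, unlike forks stalled by rnr-1 RNAi. Test whether your protein needs CDC-45 or GINS to bind chromatin, as known activators do. You may have to delay activation to see it bind.

If it proves essential for assembly, this experiment cannot reveal an additional role in activation.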